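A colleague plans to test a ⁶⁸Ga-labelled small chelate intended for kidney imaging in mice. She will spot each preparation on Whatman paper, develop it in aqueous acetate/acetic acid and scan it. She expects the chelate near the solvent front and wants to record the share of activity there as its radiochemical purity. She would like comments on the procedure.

A strip scan records where radioactivity ends up, so any two species that travel together are added into one peak. In gallium citrate testing on this paper and buffer, free ⁶⁸Ga can separate into a portion near the origin and another near the front. The same fast portion could sit under her chelate and flatter its purity, with nothing odd showing on the product scan.

Because findings vary among labs, she should develop one strip of generator eluate and one of her tracer, with her normal materials and spotting. If the eluate contributes nothing where the chelate runs, her procedure stands.

Any overlap means moving to iTLC-SG in acetate, made with 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. Free gallium stays near Rf 0.1 there, but she must rerun both controls to locate her own compound. If the peaks are distinct, she should divide the scan between them and report product counts as a percentage of all counts. If they overlap, she should find another separation before reporting purity.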